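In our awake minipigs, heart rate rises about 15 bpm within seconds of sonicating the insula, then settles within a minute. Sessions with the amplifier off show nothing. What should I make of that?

My first suspicion is an arousal response to hearing or feeling the sonication, although a real insular effect is plausible. A quick rise that settles within a minute fits both. Switching the amplifier off removes the skull-conducted sound and scalp sensation along with the brain stimulation, so that control can't separate them.

The most useful next experiment is to deliver the same sonication to a site outside the autonomic network, at a similar depth and distance from the ear. Randomly interleave insula, control site and amplifier-off trials, aiming for 10 to 15 of each per pig, two to three minutes apart. Ramp the pulse edges over a few milliseconds if you can, and record video and breathing. Check the raw ECG first, since electrical pickup can be counted as extra beats, though it wouldn't explain a rise that truly outlasts the sonication.

Similar rises at both sites, especially with ear flicks or fading over repeats, point to arousal. Your existing recordings may already show that fading. A consistently larger insular response that grows with pressure and occurs without movement supports neuromodulation.

If the result is ambiguous, repeat it under light sedation, avoiding alpha-2 agonists because they slow the heart. A response that persists only at the insula would be persuasive, while losing it would tell you little.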